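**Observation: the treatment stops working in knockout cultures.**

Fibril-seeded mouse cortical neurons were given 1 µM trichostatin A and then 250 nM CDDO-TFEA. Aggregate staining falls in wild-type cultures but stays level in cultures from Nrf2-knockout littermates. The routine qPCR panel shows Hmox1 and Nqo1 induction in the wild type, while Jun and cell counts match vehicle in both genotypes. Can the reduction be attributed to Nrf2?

**Explanation.** This pattern arises when a treatment needs Nrf2 to act. Trichostatin A lifts repression of the gene, the activator stabilises the resulting protein, and aggregate burden falls. Knockout cells have no functional Nrf2 to stabilise.

A flat α-synuclein readout deserves suspicion when the activator is also stressing the neurons. That happens with tBHQ from about 10 µM, where Jun climbs, cells begin to die, and oxidative stress may mask a benefit. One would then select a gentler compound at equivalent Nrf2 activation. In your cultures, however, Jun and survival are at vehicle levels in both genotypes, so that concern does not apply.

**Action.** Keep the compound and dose, and interpret the knockout in the ordinary way. Normalise staining to vehicle within each preparation, and test whether the treatment effect differs between genotypes. Present the usual single-drug controls alongside. If the difference holds across preparations, report an Nrf2-dependent reduction in aggregate burden in cultured cortical neurons. Avoid calling it faster degradation, since staining measures only how much protein is present.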